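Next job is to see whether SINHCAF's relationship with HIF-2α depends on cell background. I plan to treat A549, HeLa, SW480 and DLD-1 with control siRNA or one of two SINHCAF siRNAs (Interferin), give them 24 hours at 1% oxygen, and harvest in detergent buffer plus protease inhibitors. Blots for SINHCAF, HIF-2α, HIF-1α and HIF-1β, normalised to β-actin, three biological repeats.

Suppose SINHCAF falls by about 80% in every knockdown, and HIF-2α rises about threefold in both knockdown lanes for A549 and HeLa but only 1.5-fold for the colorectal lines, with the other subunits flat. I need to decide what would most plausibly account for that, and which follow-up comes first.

Two siRNAs agreeing makes an off-target effect unlikely, and similar depletion across the lines argues against transfection efficiency explaining the split. With HIF-1α and HIF-1β flat, a general change in oxygen sensing also fits poorly.

Reoxygenation at harvest is worth considering, because HIF-α subunits can decay with half-lives of roughly five to ten minutes in air. One extra half-life would turn threefold into 1.5-fold. However, a delay shared by control and knockdown largely cancels in their ratio. It would have to fall repeatedly on the colorectal knockdown dishes alone, and should then lower HIF-1α too. With prompt lysis, I wouldn't blame that.

Blot saturation could also compress the response if the colorectal lines start with strong HIF-2α bands. It would have to hide half the knockdown signal, which is possible on overexposed film but unlikely with a properly ranged digital exposure. A short dilution series of your existing lysates will confirm that. I also see no reason to expect a biological ceiling from hypoxia itself: even when degradation is slowed, making more message should still yield more protein, and 24 hours is long relative to HIF turnover.

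The likeliest reading is that SINHCAF selectively restrains HIF-2α in all four lines, with a strength that depends on cell background. Because SINHCAF belongs to the SIN3A–HDAC complex, differing repression of EPAS1, the HIF-2α gene, is the leading explanation, although two colorectal lines don't establish a tissue rule. I would first run RT-qPCR for EPAS1 mRNA and pre-mRNA in all four lines under the same conditions, comparing baselines as well as fold changes. If the RNA mirrors the protein, move to ChIP for SINHCAF, HDAC1 and histone acetylation at the promoter. If it stays flat, turn to translation and protein stability.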